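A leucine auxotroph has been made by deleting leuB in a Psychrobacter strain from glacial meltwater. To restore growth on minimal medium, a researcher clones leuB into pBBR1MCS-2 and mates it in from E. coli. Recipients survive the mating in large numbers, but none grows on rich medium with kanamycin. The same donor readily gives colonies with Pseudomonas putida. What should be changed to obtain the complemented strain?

A transconjugant colony requires that DNA enters, escapes restriction, is maintained and confers resistance. Taking each probability as conditional on the preceding events gives:

Transconjugants per recipient = P(entry) × P(escape) × P(maintenance) × P(resistance).

Longer matings and extra donors raise only the first factor. If the plasmid cannot replicate, the third is zero, and so is the product. This can happen to pBBR1MCS-2 in Psychrobacter. The Pseudomonas colonies show only that the donor and construct are capable of transfer.

It follows that you should change maintenance while holding the rest roughly constant. Use a version of the backbone carrying a native Psychrobacter plasmid's replication gene, promoter and origin, unrelated to any resident plasmid. Mate both versions, empty, into the auxotroph and compare frequencies. Colonies from the shuttle alone implicate replication. If neither works, examine selection, restriction and other replicons.

This check is necessary because laboratories report conflicting outcomes, and plain pBBR1 works in at least one strain. Finally, recover intact plasmid, measure the fraction still resistant after unselected growth of assay length, and move leuB into the validated vector.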